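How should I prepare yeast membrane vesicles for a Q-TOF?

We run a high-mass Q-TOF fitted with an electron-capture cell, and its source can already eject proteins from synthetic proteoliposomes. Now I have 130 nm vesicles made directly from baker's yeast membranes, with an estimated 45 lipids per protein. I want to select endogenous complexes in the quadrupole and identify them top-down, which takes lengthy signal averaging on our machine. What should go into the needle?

Start with 5% (v/v) ordinary glycerol in 500 mM ammonium acetate, with vesicles at around 300 μg/mL protein.

It is tempting to reuse a proteoliposome mixture, with no glycerol and something potent like glycerol carbonate. However, the amount of supercharging you need should depend on how much lipid must be dispersed, whichever analyzer follows the source. Synthetic vesicles can reach 1,000 lipids per protein, and yours have about a twentieth of that. Membranes so full of protein also aggregate readily, which is a serious problem when you must average for a long time. Glycerol suits this combination because it adds a little charge while protecting the membranes.

Evidence for the recipe is limited to bacterial vesicles on an Orbitrap, so verify it on your setup and tune your own source voltages. Split the preparation, leave glycerol out of one half, and spray both with equal tip sizes, tip positions and settings. Keep collision energy just high enough for transmission. You want more resolved complexes from the glycerol half and steady signal for your entire averaging period. Judge other concentrations the same way.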